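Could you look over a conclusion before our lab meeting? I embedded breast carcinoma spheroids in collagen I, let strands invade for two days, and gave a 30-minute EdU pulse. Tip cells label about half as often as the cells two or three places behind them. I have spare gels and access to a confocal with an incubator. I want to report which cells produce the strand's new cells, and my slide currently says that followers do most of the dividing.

Hold that slide, because EdU shows where DNA is copied. Cells in 3D strands can replicate at the rear and swap forward during G2, so leaders may divide most often despite labeling least. Findings differ between labs, so test this in your spare gels.

1. At each rank from the tip, score S (EdU), M (phospho-histone H3), G2 (cytoplasmic cyclin B1 without phospho-histone H3), and cycling cells (Ki-67). Two-color FUCCI cannot substitute, since it merges S with G2.
2. Plot G2/S and M/Ki-67 beside the raw fractions. Fixed positions and uniform phase durations give flat ratios, while a rise toward the tip suggests drift.
3. Vary the EdU pulse from 15 to 120 minutes and fix immediately. With drift, young, EdU-positive G2 cells resemble the S profile, and older, unlabeled ones sit further forward.
4. Predict divisions per cell from the raw mitotic fractions, then film strands and count divisions per cell-hour at each rank to exclude slow mitosis.

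Base your conclusion on those counts. For now, the slide can say that followers are more often in S phase.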